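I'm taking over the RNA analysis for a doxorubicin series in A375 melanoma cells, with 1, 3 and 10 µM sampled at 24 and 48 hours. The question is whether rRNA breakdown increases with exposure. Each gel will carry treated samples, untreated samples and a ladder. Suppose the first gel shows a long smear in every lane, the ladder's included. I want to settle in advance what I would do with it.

Fix the handling or the run, and repeat it before judging the drug. That has to be my first move.

There are smears I would keep. Doxorubicin degrades rRNA in clean A375 cells, and in A2780 the diffuse pattern is the real response, while Mycoplasma turns it into sharp bands. But reading a smear as biology requires intact controls. Here the ladder is smeared, and it has never been inside a cell. Neither the drug nor an infected culture explains that, so this is an ordinary technical fault.

I would work through it in this order:

1. I'll mark the gel as failed and take no scores from it, keeping the remaining RNA frozen.
2. I'll clean the tank, tray and comb to remove RNases, make fresh gel, running buffer and loading buffer, and check the denaturation and voltage settings.
3. I'll run a new ladder aliquot beside RNA known to be intact. Both must look sharp before I use any more sample.
4. I'll rerun the saved samples. If the untreated RNA still smears, I'll repeat the treatment and extraction with fresh reagents, carrying known-intact RNA through alongside.
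5. Once the controls are sound, I'll score doses that leave more than 5 ng/µL of RNA. For each lane, I'll divide all abnormal signal, including the smear, by the sum of the 28S and 18S signals, then normalize to the untreated sample from the same time.

The source culture will get its routine Mycoplasma PCR, with positive and negative controls, before anyone proposes a mechanism, but no result from that could rescue this gel. I'll reject the run and start with fresh buffer and a new ladder.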